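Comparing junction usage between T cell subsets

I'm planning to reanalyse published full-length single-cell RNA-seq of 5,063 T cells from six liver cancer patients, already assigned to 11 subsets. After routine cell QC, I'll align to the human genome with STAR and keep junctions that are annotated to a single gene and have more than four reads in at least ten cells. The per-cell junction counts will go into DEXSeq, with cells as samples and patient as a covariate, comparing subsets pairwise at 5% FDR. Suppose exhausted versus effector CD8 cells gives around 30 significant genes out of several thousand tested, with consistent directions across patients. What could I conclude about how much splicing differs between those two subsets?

DEXSeq was built for bulk libraries, where each sample averages many thousands of cells and junction counts vary fairly smoothly around a mean. A single T cell holds only a few copies of most transcripts, and only a fraction are captured. Amplification then turns one molecule into many reads, so a junction often has either zero reads or a large count, even when the cell contained both isoforms.

DEXSeq will largely absorb this dropout as very high dispersion, which weakens the test. Hundreds of cells help, but for a modestly expressed gene only a minority are informative, and a real shift from 30% to 50% usage could easily be missed. This probably affects much of your tested set, because passing a ten-cell filter among 5,063 cells hardly ensures coverage in these two subsets. Agreement across patients supports the hits you found, but says nothing about those you missed. Keeping only annotated junctions also excludes novel splice sites and doesn't directly measure intron retention.

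You could conclude that around 30 genes are consistent candidates for differential junction usage, probably favouring abundant transcripts and large switches. You couldn't conclude that splicing differs little, or that only about 1% of genes are affected, and the true number is likely to be higher. To gauge the extent, sum counts by patient and subset, run a paired analysis, and report usage differences with intervals for adequately covered genes. Then introduce known usage shifts into your real counts to see what fraction each pipeline recovers.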